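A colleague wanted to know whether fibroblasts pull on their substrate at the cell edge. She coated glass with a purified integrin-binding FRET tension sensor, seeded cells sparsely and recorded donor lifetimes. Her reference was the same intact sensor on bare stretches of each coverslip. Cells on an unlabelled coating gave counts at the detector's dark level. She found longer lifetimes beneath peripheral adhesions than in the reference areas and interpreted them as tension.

Her reading is sound. A no-force reference needs separate validation when it is made by deleting an anchor, because the shortened protein may fold, bind or localise differently and can even read longer than the sensor. Here the reference is the identical molecule with nothing pulling on it, so truncation cannot have shifted the baseline. The unlabelled sample also shows that there is no appreciable autofluorescence to separate out. She should go ahead, subtract each coverslip's cell-free lifetime from its adhesion lifetime, and report the increase across independent preparations as evidence of load.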